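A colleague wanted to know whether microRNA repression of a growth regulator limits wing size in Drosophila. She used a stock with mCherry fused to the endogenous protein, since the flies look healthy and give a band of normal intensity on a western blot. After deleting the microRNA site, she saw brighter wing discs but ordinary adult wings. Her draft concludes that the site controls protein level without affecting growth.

The growth conclusion is premature. The fusion could be slightly weakened, so that even an excess supplies too little activity to alter the wing. Healthy flies show only that it suffices for ordinary development, and the blot measures only abundance. She should make the identical deletion by injecting untagged flies, because crossing cannot practically separate it from the adjacent tag. Keeping both parents as controls, she should measure fluorescence in tagged discs and base the growth conclusion on untagged wings. Similar mRNA changes with milder wing defects in tagged flies would implicate mCherry.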